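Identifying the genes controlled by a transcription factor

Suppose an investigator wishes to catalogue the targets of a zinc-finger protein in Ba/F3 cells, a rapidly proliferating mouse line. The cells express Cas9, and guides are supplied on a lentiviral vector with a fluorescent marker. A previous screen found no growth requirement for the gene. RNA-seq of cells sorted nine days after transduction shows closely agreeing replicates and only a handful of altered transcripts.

Customary practice allows a week or more for complete knockout, but the response may be over by then. Extensive changes at days 3–5 can vanish by about day 7, even for non-essential genes. Sorted pools still contain functional cells that may take over, and null cells may compensate. The nine-day result is therefore inconclusive.

Repeat with an early harvest: day 4 here, or day 2 for an essential gene. Because laboratories report mixed results, and protein stability and division rate shift the window, preferably test days 2, 3, 4, 5 and 7 against time-matched controls. Follow frameshifts or protein loss, and guide-positive frequency relative to Cas9-free cells. Select the earliest reproducible signature.

Expect diluted effects. Use three guides, eight replicates of a few hundred sorted cells, and non-targeting and safe-locus controls. Accept FDR below 0.1 with absolute log2 fold change above 0.2, then confirm agreement across guides, neighbouring days and a separate experiment. Even these early targets may include indirect ones.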